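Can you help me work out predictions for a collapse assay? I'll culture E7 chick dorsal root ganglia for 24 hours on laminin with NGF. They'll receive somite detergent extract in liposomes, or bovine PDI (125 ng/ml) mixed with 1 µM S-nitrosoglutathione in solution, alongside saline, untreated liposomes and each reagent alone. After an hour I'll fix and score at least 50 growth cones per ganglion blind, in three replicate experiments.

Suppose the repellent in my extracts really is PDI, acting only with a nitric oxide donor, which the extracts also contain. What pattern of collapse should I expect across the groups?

I'll begin with what a collapse assay relies on: well-spread growth cones that respond quickly to a repellent added to the medium. Embryonic chick sensory ganglia on laminin with NGF are the classic material, and an hour is a suitable exposure. Liposome delivery was developed for detergent-solubilized membrane proteins, which need a lipid carrier once the detergent is removed.

Does free PDI lose something without that carrier? PDI is a soluble enzyme that folds and works without a bilayer. Liposomes might concentrate it at the growth cone and shift its potency, but they would have to be almost essential to change the pattern, and I see no reason for that. At 125 ng/ml, PDI is roughly 2 nM, with about a 500-fold excess of S-nitrosoglutathione, which is plausible for catalytic action. The different formats only stop me from equating percentage collapse with PDI content.

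Could either reagent work alone? Nitric oxide donors can collapse growth cones at high concentrations, but 1 µM S-nitrosoglutathione releases little free nitric oxide in an hour. Likewise, any donor produced by the ganglia should be too dilute in the medium to support much activity from added PDI. The extract, on your assumption, brings both components and needs no supplement.

I therefore expect two groups to show clear collapse: somite extract in liposomes, and PDI plus S-nitrosoglutathione. Saline, untreated liposomes, PDI alone and S-nitrosoglutathione alone should all remain near background. As rough estimates, I would anticipate 40–70% collapse in the active groups and 10–25% in the others, without requiring the two active groups to match. I would compare the extract with untreated liposomes, and the mixture with saline and each single reagent. That pattern would fit your hypothesis, while showing that PDI is the extract's active component would take depletion or inhibition of it in the extract.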